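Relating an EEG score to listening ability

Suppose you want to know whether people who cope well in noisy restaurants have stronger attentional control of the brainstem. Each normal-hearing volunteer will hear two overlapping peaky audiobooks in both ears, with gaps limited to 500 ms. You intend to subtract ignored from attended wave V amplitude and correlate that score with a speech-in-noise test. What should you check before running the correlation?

Look for attended and ignored traces that separate before zero lag. Cortical reactions to half-second pauses vary with attention, and deconvolution stretches them underneath wave V, so your score could reflect cortex.

To fix this, locate silences above 490 ms in each voice separately. Replace the EEG with zeros during all of them, deleting no samples, and recompute both traces from the result.

Check the playlist too. Stories differ in response size even within a narrator, so each passage must serve as both target and distractor. Correlate only scores from matched passages whose baselines agree.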